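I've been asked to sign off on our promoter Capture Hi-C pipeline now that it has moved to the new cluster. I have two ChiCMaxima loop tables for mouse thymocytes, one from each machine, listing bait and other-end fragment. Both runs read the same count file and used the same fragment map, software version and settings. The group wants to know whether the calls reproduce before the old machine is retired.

My first thought is to join on bait and other-end fragment. Is there any reason that would mislead me?

It can when the tables come from separate libraries. Each then holds a different sparse sample of ligation products, and one loop may peak several fragments apart. In that case I'd choose a tolerance from nearest-call distances, starting around 20 kb, and check it against bait profiles, since labs have had mixed results.

These runs read one count file, though. Nothing was sampled again, and smoothing the same counts with the same settings should put the maxima on the same fragments. Exact matching is the right test, and allowing nearby matches could conceal an indexing bug.

I'll confirm that pairs are unique within each table, do a full outer join on both identifiers, and count shared, old-only and new-only calls. I'll report shared pairs divided by all distinct pairs, expecting complete agreement. If anything differs, I'll inspect dependencies, numerical ties and file parsing before signing off.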